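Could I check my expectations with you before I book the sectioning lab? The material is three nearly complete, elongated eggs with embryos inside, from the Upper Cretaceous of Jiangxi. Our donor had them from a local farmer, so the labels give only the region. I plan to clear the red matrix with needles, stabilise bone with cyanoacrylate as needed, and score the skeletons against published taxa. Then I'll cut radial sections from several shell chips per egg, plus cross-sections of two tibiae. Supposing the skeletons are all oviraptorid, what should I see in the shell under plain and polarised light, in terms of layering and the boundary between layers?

With farmer-collected material, I'd first consider whether bones and shell belong together, since Jiangxi fossils are sometimes assembled for sale. But faking three eggs would mean embedding tiny embryonic bones in continuous matrix inside nearly complete shells. Your needles should expose any glue or filler, and oviraptorid embryos in elongated eggs are a well-established association, so this is unlikely.

Embryonic calcium uptake and burial could also alter the shell. Resorption mainly erodes the mammillary tips, perhaps by tens of micrometres, whereas that layer is roughly 200–400 µm thick, so the boundary should survive. Recrystallisation may blur patches, which several chips per egg should cover.

Expect elongatoolithid shell, probably Macroolithus-like and roughly 1–2 mm thick, with two calcite layers. The inner mammillary layer, roughly a fifth to a third of the thickness, will show packed cones of radiating crystals. The outer continuous layer will show squamatic texture, indistinct unit margins and growth lines following the surface ornament. In plain light, the boundary should be abrupt and probably undulating, although straighter stretches are compatible. Under crossed polars, fan-like extinction in the mammillae should give way to irregular or roughly columnar extinction above. I wouldn't expect a true third layer.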